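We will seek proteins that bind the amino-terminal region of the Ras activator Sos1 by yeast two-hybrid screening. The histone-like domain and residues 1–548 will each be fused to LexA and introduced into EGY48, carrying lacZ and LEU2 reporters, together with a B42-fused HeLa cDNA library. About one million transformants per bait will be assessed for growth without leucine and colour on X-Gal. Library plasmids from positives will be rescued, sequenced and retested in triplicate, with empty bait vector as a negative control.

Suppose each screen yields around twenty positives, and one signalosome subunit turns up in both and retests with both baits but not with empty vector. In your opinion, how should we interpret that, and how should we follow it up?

I first wonder what the fusion partners do besides their intended jobs. The prey could bind LexA or switch on the reporters by itself, but either should also give a signal with the empty vector, which expresses LexA alone. The baits could activate transcription themselves, but appreciable autoactivation would give far more than twenty positives per million transformants. Neither explanation fits well.

Next I consider the histone-like domain, which could be sticky outside its usual context. Its recovery of the same subunit when embedded in residues 1–548 argues against an artefact of cutting it out, although the overlapping baits do not independently prove specificity. A yeast protein could bridge the pair, but nothing here particularly suggests one.

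I would interpret this as a credible, reproducible two-hybrid interaction, most likely mediated by the shared histone-like domain, and worth pursuing. I would confirm that the prey is in frame and the signal is galactose dependent, then test an unrelated LexA bait and an expressed Sos1 fragment lacking that domain. Purified-protein pull-downs would test direct binding, and endogenous co-immunoprecipitation would test association in mammalian cells, including whether other signalosome subunits come along. Finally, I would deplete the subunit and measure Sos1 stability, ubiquitination and Ras activation.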